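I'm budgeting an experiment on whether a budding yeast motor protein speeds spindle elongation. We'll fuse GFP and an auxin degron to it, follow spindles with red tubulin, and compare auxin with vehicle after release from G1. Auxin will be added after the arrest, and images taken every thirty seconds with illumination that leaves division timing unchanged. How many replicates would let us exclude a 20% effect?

Phototoxicity is the usual fear, but your illumination leaves timing alone. Before counting replicates, notice that an extended protein is standing in for the natural one. Extensions can change activity, and repetition just measures the changed activity more precisely. In yeast rescue screens, even a short tail can, for unknown reasons, let a protein correct a defect that its native form can't.

Your extension could instead slow elongation before any auxin arrives. You might then confidently exclude a 20% effect for a motor that contributes much more. I only suspect this here, as the evidence is one parasite kinase, probably hampered by bulk.

No sample size repairs that. A fluorescent degron can cancel the induced difference although degradation succeeds and other phenotypes appear. Since tubulin provides your images, give the motor only a minimal degron and HA, select with a separate marker, and blot for depletion. Pilot three biological replicates of parent and tagged strain, each with and without auxin. If the vehicle baselines agree and auxin spares the parent, use the between-replicate variation for your power calculation.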